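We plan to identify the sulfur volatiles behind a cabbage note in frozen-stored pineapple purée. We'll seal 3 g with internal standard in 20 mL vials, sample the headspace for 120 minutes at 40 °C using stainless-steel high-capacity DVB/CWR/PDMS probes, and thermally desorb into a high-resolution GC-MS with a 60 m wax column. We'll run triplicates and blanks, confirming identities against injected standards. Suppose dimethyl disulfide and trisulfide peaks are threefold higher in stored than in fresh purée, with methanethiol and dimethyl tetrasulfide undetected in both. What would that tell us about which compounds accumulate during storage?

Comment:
The tempting reading is that dimethyl disulfide and trisulfide build up in the freezer, and both would suit a cabbage note. Misidentification hardly threatens that, given accurate masses, a long column and injected standards. Freezing could change how the pulp releases volatiles, but the tissue is already puréed and we have an internal standard, so a threefold change from partitioning or sorbent competition alone seems unlikely.

What needs more thought is whether the molecules reaching the detector were ever in the fruit. Methanethiol oxidises readily to dimethyl disulfide, and can give the trisulfide when hydrogen sulfide or another sulfur donor is present. We would hold it in warm air for two hours beside stainless steel and a porous carbon sorbent, then heat those surfaces sharply. That is ample opportunity for conversion, though results differ between labs on whether such probes actually lose the thiol and inflate polysulfide peaks. If stored purée contained more methanethiol, itself strongly cabbage-like, we could see exactly these larger peaks with no thiol left. Blanks contain no precursor, triplicates would repeat the conversion, and injected standards bypass the probe, so none would expose it.

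The missing tetrasulfide is similarly weak evidence. Its sulfur chain is fragile enough to break or rearrange during desorption and a long passage through the column, yielding shorter polysulfides. It could be absent, or it could be contributing to the two peaks we see.

We would conclude, with reasonable confidence, that storage increases a pool of methyl sulfur compounds which this method reports as disulfide and trisulfide. We could not say which members accumulate, or exclude methanethiol or tetrasulfide. Conversion is a substantial risk, although a real rise in the two detected compounds remains possible. Before naming any of them, we will spike methanethiol and tetrasulfide separately into purée and follow their products through the whole procedure. We will also compare fresh and stored samples by brief, sorbent-free headspace sampling through a cool, inert inlet, to see whether the thiol appears and the threefold difference survives.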